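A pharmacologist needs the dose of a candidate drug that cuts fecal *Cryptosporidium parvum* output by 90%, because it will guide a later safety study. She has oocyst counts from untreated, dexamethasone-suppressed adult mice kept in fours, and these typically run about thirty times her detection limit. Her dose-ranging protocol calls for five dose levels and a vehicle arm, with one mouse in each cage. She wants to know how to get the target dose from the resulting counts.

Each count arises from a baseline output B, multiplied by the fraction f remaining under treatment, and registers only above the detection limit L. Measuring f = 0.1 therefore requires B > 10L. Her grouped baseline of 30L qualifies. However, solitary housing can lower output severalfold to tens of times, and a tenfold drop would leave 3L, hiding her target.

She should therefore keep groups of four, separate mice for only ten minutes to collect pellets, randomize doses by cage, and fit the curve with a cage effect. Because the drop's size is uncertain, she should verify B in concurrent controls.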